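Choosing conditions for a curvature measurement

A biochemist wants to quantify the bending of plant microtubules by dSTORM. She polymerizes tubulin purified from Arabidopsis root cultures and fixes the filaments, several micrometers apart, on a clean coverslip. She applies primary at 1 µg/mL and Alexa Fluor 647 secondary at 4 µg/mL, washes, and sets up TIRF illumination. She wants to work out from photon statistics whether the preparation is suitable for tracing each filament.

A blink delivers N photons spread with standard deviation s, so its center has variance s²/N. Pixels of size a add a²/(12N). Background noise of b photons per pixel contributes another term, giving

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²).

This assumes one active dye per spot. If a spot contains n dyes, each on for a fraction f of the time, nf must stay well below one.

Whole roots can fail on both counts. Their walls demand deeper illumination, raising b, and their bundles raise n. There, one holds the primary near 1 µg/mL and lowers the secondary toward 0.04-0.1 µg/mL while preserving continuity, a remedy with sparse evidence and mixed success between laboratories.

Her filaments, however, lie singly on glass within the evanescent field. No tissue raises b, and no bundles raise n. Drastic dilution would mainly leave gaps in her traces. She should keep 4 µg/mL and fit as usual, checking a short movie for separate blinks and calculating σ before measuring curvature.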